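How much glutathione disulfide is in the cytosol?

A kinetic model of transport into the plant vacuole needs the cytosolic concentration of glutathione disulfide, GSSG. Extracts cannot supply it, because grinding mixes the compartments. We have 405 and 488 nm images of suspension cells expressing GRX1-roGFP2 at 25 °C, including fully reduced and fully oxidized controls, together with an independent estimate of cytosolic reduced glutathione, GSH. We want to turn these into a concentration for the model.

Begin with the light. Each channel sums the emission from reduced and oxidized sensor molecules. Solving that mixture for the oxidized fraction gives

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].

Here R is the background-corrected 405/488 ratio, Rred and Rox are its endpoints in cells, and k is oxidized divided by reduced intensity at 488 nm.

The sensor exchanges two electrons, so its potential in millivolts is

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7).

With molar concentrations and the conventional standard potential, glutathione obeys

E = −240 + 12.85 ln([GSSG]/[GSH]²) − 59.16(pH − 7).

Glutaredoxin brings the two couples to the same potential. Equating them cancels the pH terms and leaves

[GSSG] = [GSH]² × [OxD/(1 − OxD)] × exp[(E°′ + 240)/12.85].

Glutaredoxin activity appears nowhere in this result, which tempts us to insert the customary −280 mV of free roGFP2. However, E°′ expresses the stability of the disulfide in the actual sensor molecule. Attaching a domain at the N-terminus can change that stability, and the appropriate working value for GRX1-roGFP2 is about −290 mV.

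Because the midpoint sits in an exponent, the 10 mV error multiplies GSSG by exp(10/12.85), or about 2.2. As an illustration, take 2 mM GSH and an OxD of 0.5. The fusion's midpoint gives about 80 nM, while the borrowed one gives about 180 nM. A transport rate proportional to GSSG would be roughly doubled too.

The shift has not been widely confirmed, and barrel strain is only a possible explanation. To check it, equilibrate free and fused sensors for 2–3 hours in degassed DTT redox buffers at pH 7.0, taking −323 mV as the DTT standard, and fit each curve to the sensor equation above.

Finally, use only cells between roughly 10% and 90% oxidation, and carry the midpoint's uncertainty into the model, since even 3 mV changes GSSG by about a quarter.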